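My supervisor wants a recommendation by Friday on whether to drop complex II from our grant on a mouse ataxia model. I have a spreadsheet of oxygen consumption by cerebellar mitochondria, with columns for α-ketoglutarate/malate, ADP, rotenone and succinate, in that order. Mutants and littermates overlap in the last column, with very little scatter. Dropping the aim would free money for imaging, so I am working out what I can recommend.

A succinate rate recorded after rotenone still depends on the substrates that went in first. In brain mitochondria, α-ketoglutarate can lower it by some 40% or more relative to glutamate, probably because transamination favours oxaloacetate, which inhibits complex II. Our genotypes could therefore overlap through shared inhibition, however small the scatter, with a deficit of around 20% underneath.

Before we cut anything, I need runs starting with 10 mM glutamate and 2 mM malate, without α-ketoglutarate. I will follow with 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and 10 mM succinate, titrating the doses, and compare absolute plateaus. Glutamate runs with succinate before rotenone will serve as confirmation.

The evidence for this masking is narrow, so I will also run the old background on each preparation and calculate 1 − (α-ketoglutarate-run succinate rate / glutamate-run succinate rate). Scaling up the spreadsheet would wrongly take equal suppression for granted.

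On Friday I will recommend keeping the aim pending those runs. If the genotypes also match with glutamate, dropping it becomes reasonable.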